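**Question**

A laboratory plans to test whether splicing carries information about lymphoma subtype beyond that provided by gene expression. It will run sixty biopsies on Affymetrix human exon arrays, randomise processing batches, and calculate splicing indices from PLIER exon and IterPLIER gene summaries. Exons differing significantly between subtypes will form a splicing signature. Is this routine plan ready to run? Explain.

**Model answer**

The plan treats a normalised quantity as free of the thing it was normalised for. That holds only when numerator and denominator scale alike. In chlorine analysis by mass spectrometry, phosphorus lowers the reference ions more than the analyte signal, so the corrected chlorine value partly reports phosphorus.

Likewise, a gene estimate that changes too steeply makes the index partly report expression. Exons appear skipped in up-regulated genes and included in down-regulated ones, so the supposedly new signature could be expression counted twice.

Because IterPLIER gene changes exceed PLIER exon changes, the analysis needs revising. Summarise both levels by RMA, with background correction, quantile normalisation and median polish. Subtract the log2 values per sample, and assemble the signature only after confirming that the between-subtype splicing index does not track gene fold change.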